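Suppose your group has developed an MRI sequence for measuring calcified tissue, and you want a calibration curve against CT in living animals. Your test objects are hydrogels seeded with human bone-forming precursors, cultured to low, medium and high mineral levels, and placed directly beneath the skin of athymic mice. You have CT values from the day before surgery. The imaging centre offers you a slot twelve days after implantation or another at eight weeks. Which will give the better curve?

Take the twelve-day slot, and repeat the CT on the same day. A calibration needs a spread of mineral values, and by eight weeks your low, medium and high groups could all be near zero.

Many of you chose the later date because you expected the body to continue what the incubator began. But these gels received no BMP-2 or other osteoinductive factor. In that condition, mineral generally remains detectable through week 3 and can be resorbed after about week 5. Even your most heavily mineralized gel is not guaranteed to last.

For the reference values, scan with a hydroxyapatite phantom, apply one threshold, and multiply mineralized volume by mean mineral density. Plot the MRI measurement against this same-day content, since the presurgical values may no longer apply.

We know this time course only approximately, so check it beforehand by scanning a few implants every week for five weeks. And if eight weeks were the only slot available? Then you would include BMP-2 at surgery, and calibrate against the bone that formed.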